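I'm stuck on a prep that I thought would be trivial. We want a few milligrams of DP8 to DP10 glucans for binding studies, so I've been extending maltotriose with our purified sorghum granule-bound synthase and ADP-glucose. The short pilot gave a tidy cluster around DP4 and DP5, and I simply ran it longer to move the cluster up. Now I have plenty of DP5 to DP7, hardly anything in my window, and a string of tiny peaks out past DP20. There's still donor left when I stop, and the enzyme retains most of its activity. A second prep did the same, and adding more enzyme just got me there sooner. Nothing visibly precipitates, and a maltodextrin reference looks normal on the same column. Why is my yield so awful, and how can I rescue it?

Your enzyme probably speeds up or becomes processive once chains reach about DP8, as granule-bound synthases can, though the threshold for sorghum needs checking. Chains enter your window slowly and leave quickly, so more time or enzyme just feeds the tail. Those tiny peaks may hold much of your missing glucose, since amperometric and end-label detection understate the mass of long chains.

To check, give equimolar DP5 and DP8 separate short reactions. Faster consumption and an early tail from DP8 support this. DP7 is a poor probe because it sits just below the likely switch. If the enzyme is merely faster on longer chains, stopping early and recycling DP7 will yield a little each round, but I'd switch enzymes.

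Heat-inactivate your prep, spin, desalt and recover the DP5 to DP7, or buy maltoheptaose. Extend it with potato phosphorylase, which gives a much tighter distribution. Start with 10 mM primer and 50 mM glucose 1-phosphate in citrate at pH 6.2 and 37 °C. Run a small time course, then repeat on 2 mL (about 20 mg of primer), boiling when the cluster centres on DP8 to DP9. A soluble starch synthase with two to three equivalents of ADP-glucose is also worth piloting if you have one.

Separate on Bio-Gel P-4 for a pool, or amide HILIC for individual lengths. As a fallback, debranch glycogen with isoamylase and fractionate that the same way.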